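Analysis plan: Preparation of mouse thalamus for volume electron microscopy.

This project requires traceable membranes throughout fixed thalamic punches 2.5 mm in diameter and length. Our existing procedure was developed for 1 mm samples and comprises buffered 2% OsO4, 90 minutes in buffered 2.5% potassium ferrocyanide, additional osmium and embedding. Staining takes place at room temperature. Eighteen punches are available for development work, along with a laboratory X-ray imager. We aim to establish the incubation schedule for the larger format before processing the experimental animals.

The obvious starting point is to lengthen every incubation by the square of the size ratio, here 6.25. We will use that factor only to estimate osmium penetration. Ferrocyanide can extract deposited osmium from the periphery before the interior is treated, and very long room-temperature exposure can cause disintegration. Retaining 90 minutes, however, may leave a gradient. As we have no validated protocol for these punches, we will determine this duration experimentally.

1. **Penetration.** Scaling from about 22 hours for a 4 mm punch gives 22 × (2.5/4)², or roughly nine hours of osmium. We will bisect one punch to confirm that its centre is stained.
2. **Exposure.** Three punches each will receive 1.5, 6, 12, 18 or 24 hours of ferrocyanide. Every subsequent step, including the additional osmium, will be identical.
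3. **Monitoring.** Another osmicated punch will be immobilised in a sealed vial of the bath for X-ray projections at one-minute intervals. Absorption will be corrected for illumination and solution background, then plotted against depth and time.
4. **Dimensions.** We will measure height in those projections, because uniform linear shrinkage of 2% alone raises density by about 6%.
5. **Primary outcome.** Membrane contrast will be scored in electron micrographs from the periphery and centre of each timed punch, as absorption cannot substitute for this. Pale margins, pale areas around vessels and surface crumbling will count as signs of overexposure. Poor central contrast will count as a sign of underexposure.

We will select the shortest duration that allows tracing at both locations. If none qualifies, we will evaluate a separate 2.5% ferricyanide bath, which appears not to remove osmium but has an unconfirmed contrast benefit.

The series deliberately extends past 12 hours. Although some laboratories report damage beyond that point, 17–22 hours with subsequent osmium can produce uniform, strong contrast in 2 mm brain blocks. Evidence on when damage begins is sparse, so our own micrographs will govern the choice.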